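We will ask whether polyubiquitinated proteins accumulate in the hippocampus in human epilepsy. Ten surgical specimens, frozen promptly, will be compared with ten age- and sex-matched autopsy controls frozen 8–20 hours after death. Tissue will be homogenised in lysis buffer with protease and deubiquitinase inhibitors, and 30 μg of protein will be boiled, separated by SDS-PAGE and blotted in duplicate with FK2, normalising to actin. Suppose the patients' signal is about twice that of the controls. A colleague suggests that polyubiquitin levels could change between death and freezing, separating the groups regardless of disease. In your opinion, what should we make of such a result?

Let's draw the two histories side by side. Our patient tissue is frozen soon after losing its blood supply, while our control tissue spends 8–20 hours without oxygen, cooling slowly. Every patient has one history and every control has the other, so disease and handling are completely confounded.

Now we ask whether ubiquitin conjugates would sit still for that long. They normally turn over within minutes. Attaching ubiquitin requires ATP, which collapses soon after death, whereas most deubiquitinases keep working without it. Proteasomal degradation also stalls, and ischaemic stress can initially raise conjugates, so the course need not be simple. Over many hours, though, we would expect net stripping. The controls need only lose half their signal to give our entire result, and that is quite plausible.

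Does anything cancel this? Our inhibitors arrive at homogenisation, after the loss. Actin is comparatively stable, so it can look perfect while conjugates disappear, and age and sex matching do not touch the problem. Even a flat plot of signal against postmortem delay would not reassure us, since most of the change could be over before eight hours. FK2 adds to the difficulty because it also detects monoubiquitinated proteins, including histones, which lose ubiquitin quickly when ATP falls.

So our colleague is right. We could report twice as much FK2 signal in surgical as in autopsy tissue, but we could not attribute it to epilepsy, and postmortem loss could explain all of it. We need comparable handling, such as epilepsy and control autopsies matched for delay and agonal state, or promptly frozen non-epileptic surgical tissue. We can also split fresh specimens, freezing one part immediately and holding others for 8–20 hours under mortuary-like cooling. Lower conjugates with more free ubiquitin in the held pieces would show how much of the gap handling can create.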